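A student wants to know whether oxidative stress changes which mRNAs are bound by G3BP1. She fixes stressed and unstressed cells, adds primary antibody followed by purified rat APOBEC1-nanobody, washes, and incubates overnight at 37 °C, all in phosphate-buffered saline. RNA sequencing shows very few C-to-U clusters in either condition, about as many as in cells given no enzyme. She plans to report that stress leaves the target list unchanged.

Question 1. Do her data support that conclusion?

No, because the enzyme was probably inhibited throughout. The purified fusion manages only about 25% editing overnight in low salt at 37 °C, and can fall below Sanger detection at 75 mM NaCl or 25 °C. Saline contains nearly twice that much salt.

Question 2. How should she repeat the experiment?

She should bind and wash in saline on ice, keeping editing reversibly off during targeting. After two cold low-salt rinses, she should incubate overnight at 37 °C in the same buffer: 20 mM Tris pH 7.5, 5 mM DTT, RNase inhibitor and about 20 mM NaCl.

Question 3. What must she check before comparing targets?

Salt tolerance is thinly documented and varies between labs, so she should first assay a test RNA at 20, 50, 75 and 150 mM NaCl, with a no-enzyme control. For each cell condition, she should keep clusters common to three replicates, subtract buffer-only clusters, and confirm that known targets are enriched over a control lacking primary antibody.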